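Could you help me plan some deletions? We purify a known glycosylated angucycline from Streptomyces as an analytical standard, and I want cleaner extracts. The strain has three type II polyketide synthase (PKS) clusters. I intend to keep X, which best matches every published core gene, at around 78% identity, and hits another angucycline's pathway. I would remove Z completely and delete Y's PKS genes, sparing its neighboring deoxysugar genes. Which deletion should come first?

Hold off on Y, because that deletion could eliminate your standard. At moderate identity, core rankings mostly reflect ancestry. The real source can come behind on every gene without hitting any related pathway.

Begin with a genome-wide tblastn search using characterized enzymes for your compound's sugars. If the full set and a glycosyltransferase lie only in Y, and its minimal PKS is complete, assume for now that Y makes the backbone as well as the sugars. X's scores alone earn it no role. If several clusters carry the set, this clue cannot decide the matter.

Next, compare transcription of X, Y and Z under producing and nonproducing conditions. In a test strain, inactivate the ketosynthase that follows production, look for product loss, and complement it. Include N-acetylcysteine adducts in your LC-MS searches, at the parent mass plus 163.03 or 161.01 Da, so that conjugated product is counted.

Do make that check, since the approach has not worked consistently across laboratories. If it confirms Y, delete X and Z one at a time, measuring yield after each.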